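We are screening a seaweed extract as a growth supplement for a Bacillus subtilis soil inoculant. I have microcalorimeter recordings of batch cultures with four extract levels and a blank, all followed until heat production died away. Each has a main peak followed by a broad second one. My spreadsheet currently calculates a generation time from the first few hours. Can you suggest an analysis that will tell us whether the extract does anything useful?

The heat a culture has released tracks both the biomass it has made and the nutrient it has used. A graph of heat flow P against cumulative heat H therefore shows how growth responds as food runs down. Your generation time misses the second phase entirely, and can hide a higher maximal rate offset by poorer affinity.

Draw that graph, cut it into successive phases, and discard transitions and the final tail. With H still counted from the start, fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each. This gives the maximal rate r0, exhaustion heat H0 and half-saturation constant Hf. Distrust fits peaking near or before H0/2.

Next calculate x = Hf,blank/(Hf,blank + Hf,extract) and y = x·r0,extract/r0,blank, phase by phase. The blank scores 0.5 on both. Stimulation appears as y above 0.5, while falling x at constant y means that extra speed merely offsets lower apparent affinity.

Support for this analysis comes from limited metal toxicity data, so see whether your shifts recur in fresh cultures.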